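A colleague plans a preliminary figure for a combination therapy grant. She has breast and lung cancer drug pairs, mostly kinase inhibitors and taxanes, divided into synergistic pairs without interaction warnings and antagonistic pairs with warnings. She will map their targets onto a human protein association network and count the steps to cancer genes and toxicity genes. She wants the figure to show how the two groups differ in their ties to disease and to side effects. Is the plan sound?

She should build the figure on network propagation followed by enrichment. With these drugs on STRING, shortest paths put synergistic pairs without warnings nearer both cancer and toxicity genes in most cancers, so nearness would fail to pick out the warned pairs.

She should retain STRING edges above 400 and run a random walk from each pair's pooled targets, restarting with probability 0.5. After removing the targets, she should sort the probabilities and keep genes above the elbow, the point farthest from the line between the curve's ends. Positive-tailed, preranked enrichment against separate disease and toxicity sets of 5–500 genes then gives normalized scores to compare, in both directions, within each cancer.

The synergistic group mostly scores higher for disease, and the warned group for general toxicity and liver injury. Heart and nerve toxicity scores stay higher in the synergistic group and deserve a check against measured toxicity.

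The contrast might reflect synergy or drug class instead of harm. She should plot every category and caption the figure as a group comparison, with no safety claim.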